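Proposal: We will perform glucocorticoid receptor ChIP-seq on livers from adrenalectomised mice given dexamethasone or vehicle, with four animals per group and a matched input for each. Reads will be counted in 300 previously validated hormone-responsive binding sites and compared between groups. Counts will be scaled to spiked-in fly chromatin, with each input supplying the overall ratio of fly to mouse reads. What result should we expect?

Review: Handling stress would ordinarily raise concern about receptor activation in the vehicle group, but adrenalectomy removes the source of that hormone surge.

I also considered the reliance on a separate reference sample. When a reference sets a detection threshold, any local shortfall in it can turn noise into discoveries. That is probably why matched input sometimes adds many weak peaks in MACS2, and why peak lists merit a run with and without it.

For that to happen, the input must supply local background rates that decide which sites are called. Yours supplies a single genome-wide ratio, and the 300 sites are fixed beforehand, so there is no step at which it could add one. Expect higher scaled counts with dexamethasone at most of these sites, and use the inputs as proposed.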